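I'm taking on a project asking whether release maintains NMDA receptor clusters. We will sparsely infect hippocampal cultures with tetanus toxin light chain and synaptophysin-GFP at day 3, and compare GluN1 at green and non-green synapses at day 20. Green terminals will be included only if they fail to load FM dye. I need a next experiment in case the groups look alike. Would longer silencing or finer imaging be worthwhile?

Everyone's first thought would be that the toxin hadn't worked, but the dye criterion covers that for every green terminal.

What about the others? They get their status from failing a single test, and nobody examines them again. A test modeled on obvious positives will miss the atypical ones. In virtual drug screening, insisting on a ligand's crystal pose can throw out the most useful receptor model, possibly because an oddly shaped pocket suits other compounds.

My atypical positives would be neurons making very little of the construct. The enzyme could still remove their VAMP2, and I'd be comparing silent synapses with a partly silent mixture. A real change could disappear, and neither extra days nor sharper images would unmix the controls.

So I'd call that null inconclusive, since no GFP cutoff guarantees an active neighbor. I'd repeat with sister cultures given toxin or reporter-only virus on the same day, equally sparsely, and compare only green synapses. On parallel coverslips, I'd stain bassoon and uncleaved VAMP2, picking terminals with the VAMP2 channel hidden. I'd measure the VAMP2-negative fraction among dark terminals (q) and green terminals (s) in toxin cultures, and among terminals in toxin-free cultures (b). Then (q − b)/(s − b) would estimate the silenced share of the neighbor controls.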